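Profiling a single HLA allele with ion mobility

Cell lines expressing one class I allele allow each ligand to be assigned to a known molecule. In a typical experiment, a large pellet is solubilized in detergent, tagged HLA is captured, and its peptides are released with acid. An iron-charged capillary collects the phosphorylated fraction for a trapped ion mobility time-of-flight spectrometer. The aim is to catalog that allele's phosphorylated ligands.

Mobility separation occurs after electrospray, so it cannot rescue peptides that were discarded or never ionized. Conventional C18 desalting risks both, since polar peptides bind poorly while suppressing detergents and polymers elute with the sample.

Hydrophilic interaction chromatography (HILIC) reverses this selectivity. Dried peptides are dissolved in 10 µL of 200 mM ammonium formate (pH 3), diluted with 90 µL acetonitrile, and applied to a conditioned 10 µL polyhydroxyethyl aspartamide tip. A 100 µL wash of the same composition removes contaminants. Two 100 µL portions of 50% acetonitrile/0.2% acetic acid recover the peptides.

Two further measures protect the enrichment. Benzonase (100 U/mL) and MgCl₂ (2 mM), supplied at lysis, break down DNA that could plug the capillary. After cleanup, thoroughly dried peptides receive two 15-minute treatments with 80 µL anhydrous 3 M methanolic HCl in a fume hood. This masks nearly all iron-binding carboxylates, whereas prolonged treatment adds side products.

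Support for HILIC remains limited, especially for phosphopeptides. Processing half a sample each way shows whether it helps.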